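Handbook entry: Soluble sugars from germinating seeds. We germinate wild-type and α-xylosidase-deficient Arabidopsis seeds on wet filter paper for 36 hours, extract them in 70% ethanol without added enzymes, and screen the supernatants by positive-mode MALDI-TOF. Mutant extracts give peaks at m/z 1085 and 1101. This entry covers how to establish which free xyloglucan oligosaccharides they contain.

1. Leave 1101 unassigned. These seeds can accumulate oxidized Hex₄Pent₃, whose sodium adduct routine MALDI cannot separate from the unmodified potassium adduct.
2. Run high-resolution negative-mode LC-MS/MS, because deprotonated ions remove the metal ambiguity.
3. Search for both 1061.341 and 1077.336, because oxygen's 15.995 Da shift persists while potassium's disappears.
4. Fragment 1077. Losing 136 Da instead of the usual cross-ring 120 Da places the oxygen on the reducing-end hexose.
5. Integrate each form separately, since summing them as one sugar could hide a major product.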